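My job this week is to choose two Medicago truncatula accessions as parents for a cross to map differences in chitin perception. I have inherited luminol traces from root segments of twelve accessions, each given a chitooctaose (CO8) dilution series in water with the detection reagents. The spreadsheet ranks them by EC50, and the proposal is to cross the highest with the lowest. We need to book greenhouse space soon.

That ranking could have us mapping chitinase secretion. Medicago roots can break down roughly half their CO8 in 10 minutes, so an accession that digests it faster may pass for one that perceives it poorly. I cannot rescale the old EC50 values by average loss, since the burst comes early and larger fragments remain active.

Before choosing, I will rerun the full curves after 30 minutes in 1 mM acetazolamide, keeping this chitinase inhibitor at 1 mM during CO8 exposure because secretion continues. Slowing the loss should boost the burst, just as it hastens and sensitizes calcium responses. Parallel curves get matching DMSO, ideally 0.1%, at the same pH. Each series needs its own blank and fitted maximum.

I will list both EC50 values and favour parents that still differ under protection. How far these values will shift is not established, and protection is partial, so I will compare CO8 disappearance in the finalists by MALDI-TOF. Controls with flg22 and with peroxide but no tissue will help expose unrelated drug effects.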